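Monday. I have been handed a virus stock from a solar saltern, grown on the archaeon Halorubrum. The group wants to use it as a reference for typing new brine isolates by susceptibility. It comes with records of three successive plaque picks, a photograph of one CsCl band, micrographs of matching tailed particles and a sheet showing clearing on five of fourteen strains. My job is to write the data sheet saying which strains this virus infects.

Ordinarily I would accept those records as proof of purity and copy out the five strains, but nothing in them counts genomes. Two viruses can match in density and shape and keep turning up in the same plaque. Our typing pattern could then be the sum of two patterns. The evidence for such persistence is slim and comes from phages, so I cannot guess the odds here and will have to check directly.

For now, the sheet will say, "This stock shows one morphotype, clears five strains and may contain more than one virus."

The deciding step is sequencing the stock that was actually assayed. I will digest free DNA with nuclease, extract DNA from the particles, sequence deeply and assemble all clean reads de novo. I must inspect every viral contig. Separate circular assemblies, each with its own terminase, portal and capsid genes, count as separate viruses. I will compare their coverage and search the unmapped reads for a scarce member. Should one genome explain essentially all viral reads, I can call it one virus within the detection limit and drop the mixture tests.

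Otherwise, I will design primers specific to each large terminase gene and test lysates from several fresh plaques. Any lysate with only one marker gets propagated and resequenced. If the markers always travel together, I will describe co-occurring viruses.

I will also look for integrases, repressors and excisionases, and run the same primers on uninfected Halorubrum in case one genome resides in the host. Lysogeny genes alone would not explain why two viruses stay together.

Finally, each cleared strain needs plaques on dilution or a rise in titer to show productive infection. With a mixture, I will add genome-specific quantitative PCR to learn which member rises above the inoculum on each strain, because plaque counts cannot tell me that.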